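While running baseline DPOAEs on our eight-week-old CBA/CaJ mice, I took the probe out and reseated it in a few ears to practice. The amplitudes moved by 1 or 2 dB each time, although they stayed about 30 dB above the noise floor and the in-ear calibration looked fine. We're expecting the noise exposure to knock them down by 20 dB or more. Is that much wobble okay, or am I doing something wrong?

That much wobble is fine, and you aren't doing anything wrong. A change of 1 or 2 dB after reseating is normal, because small differences in probe depth and angle alter the acoustics of the ear canal. With good calibrations and emissions 30 dB above the noise floor, you will have no trouble seeing a 20 dB loss.

Go ahead with the baselines, using the same routine each time. Straighten the canal with a gentle pull on the pinna, seat the probe at a consistent depth, and recalibrate after every insertion. Keep the mouse near 37 °C and record at about the same time after induction, since cooling and long anesthesia can both lower emissions. Expect a little more scatter between days and at the highest frequencies, where probe position matters most.

I'd only stop to investigate if repeats differed by more than about 5 dB across several frequencies, or if the calibration changed shape. A drop at the low frequency end of the calibration usually means a leak, so reseat the probe. If the speakers need much more drive than usual, check whether the tip is blocked or pressed against the canal wall. If the calibration is normal but emissions are low everywhere, look at the eardrum for fluid behind it.

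Before the exposure, save your practice repeats as an estimate of test-retest variability, and plan to compare each ear with its own baseline, alongside a few sham-exposed mice. Collect level series if you can, such as L2 from 20 to 80 dB SPL in 5 dB steps, because high-level tones can hide damage that thresholds reveal. It's also worth running that series once in a small coupler to find where your system makes its own distortion. Some exposed ears may fall into the noise, so decide now how you'll score those points, as dropping them would underestimate the loss.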